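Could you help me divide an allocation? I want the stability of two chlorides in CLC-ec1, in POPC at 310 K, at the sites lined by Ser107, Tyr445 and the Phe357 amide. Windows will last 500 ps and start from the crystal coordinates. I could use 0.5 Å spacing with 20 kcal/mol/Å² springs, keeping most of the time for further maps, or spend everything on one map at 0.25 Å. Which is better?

The common fear is that the coarser grid won't overlap, but 0.5 Å is workable with those springs. More important is that both grids control only the ions, while one of their ligands is a backbone group with a rotatable side chain behind it. If an unbiased motion changes binding and seldom occurs within a window, its states never reach their proper proportions. Adding equally short windows doesn't reliably cure that.

In your protein, the motion is χ1 of Phe357. Expect double occupancy to be stable near the crystallographic −160° and unstable near −70°, although this picture rests on one force field. Starting from the crystal won't protect you, because an empty pore or a lone external ion favours −70°. Your fine map could be beautifully smooth and still lack the state you want to measure.

Take the 0.5 Å grid. The phenyl ring points away from the chlorides but governs their energies through its amide, so spend the savings on one map per rotamer. Use the same χ1 restraint in every window of a map, just strong enough to prevent flips, and run WHAM on each set separately. Label each map with its rotamer, since their energy zeros are unrelated. Then compute χ1 profiles for the empty, central-only, external-only and doubly occupied pore, with windows every 10° at 20 kcal/mol/rad². Start each profile from both rotamers, and keep sampling until the two agree.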